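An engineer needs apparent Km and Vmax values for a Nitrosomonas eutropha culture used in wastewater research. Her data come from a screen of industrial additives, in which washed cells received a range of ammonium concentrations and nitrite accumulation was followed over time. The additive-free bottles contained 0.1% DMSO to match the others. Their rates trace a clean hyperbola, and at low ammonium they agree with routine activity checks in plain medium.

Begin with what the bottles measure. Without solvent, the rate at substrate concentration S is

v₀ = V × S/(K + S),

where V and K are the desired Vmax and Km. Let DMSO multiply V by a and K by b. The control bottles then follow

v₁ = aV × S/(bK + S).

This is still a hyperbola, so even a perfect fit returns aV and bK. These data alone cannot separate the constants from the multipliers.

With 0.1% DMSO, both multipliers can be around 0.9 to two-thirds although growth is unaffected. Nitrosospira multiformis appears more sensitive than Nitrosomonas europaea. The evidence is narrow and mixed, so a and b must be measured for N. eutropha.

Now take the limits. At low S, v₁/v₀ approaches a/b, which is near one when both parameters fall together. Low-ammonium checks and Vmax/Km can thus miss the effect. At high S, the ratio approaches a, exposing the loss. This resembles uncompetitive inhibition without proving that mechanism. The experiment must therefore include solvent-free curves that reach saturation.

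The free ammonia fraction is 1/(1 + 10^(pKa − pH)), with pKa about 9.25 at 25 °C. Changes in pH or temperature could shift Km expressed as total ammonium, so hold both constant and state the substrate basis.

Cultures also differ in activity. Split each of about four independent washed cultures between plain medium and DMSO, assay the halves together, and fit them separately. Dividing within a culture cancels its baseline, leaving aV/V = a and bK/K = b.

Logarithms turn these ratios into differences. For each parameter, find the mean m and standard deviation s of the natural log ratios. The 95% interval is

exp(m ± t × s/√n),

with t = 3.18 for four cultures.

An interval may include one merely because it is wide. Reuse therefore requires both intervals to lie wholly within a previously chosen tolerance. The engineer should report solvent-free means with confidence intervals, and give a and b separately as the solvent bias.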